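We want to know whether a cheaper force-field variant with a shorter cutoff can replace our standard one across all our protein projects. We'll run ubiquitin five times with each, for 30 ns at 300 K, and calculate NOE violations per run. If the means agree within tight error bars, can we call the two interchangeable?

Those error bars come from repeating one example under one scoring rule, and cannot register dependence on either. In brain imaging, the network layer that best matches a region can be consistent across people yet differ between metrics. Your tie could be equally local, concealing damage to other folds or to properties that NOEs barely constrain, so you might switch with unwarranted confidence.

Pool each variant's runs before calculating violations, as NOEs report ensemble averages. Check the worst offenders for a misassigned residue, which could create or mask a gap. Then extend to dozens of proteins in triplicate, adding hydrogen bonds, surface areas and J-couplings. Fit mixed-effects models with variant fixed and protein random, and switch only if each metric's interval excludes a loss that would matter to you.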